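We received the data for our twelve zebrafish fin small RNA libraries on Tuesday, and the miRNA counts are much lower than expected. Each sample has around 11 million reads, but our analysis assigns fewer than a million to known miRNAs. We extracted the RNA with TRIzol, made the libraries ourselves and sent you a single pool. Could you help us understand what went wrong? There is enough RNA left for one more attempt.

The likeliest explanation is that adapter dimers or other RNA fragments took up most of the reads, but please rule out an analysis problem before using your remaining RNA. The quickest test is to trim the kit's adapter from two or three samples, with no length filter, and plot the insert lengths.

A strong peak at 21 to 23 nt would suggest that the miRNAs are present but are being missed. Check whether your kit adds random bases or a UMI that must be removed, and that the reference is zebrafish and uses T rather than U. Aligning to hairpins with one mismatch allowed also captures variants that exact matching to mature sequences loses. In this case, reanalysis may be all you need.

Mostly empty inserts would mean adapter dimers, which are common with low input. Dilute the adapters as your kit recommends, typically two- to fourfold, and purify the library on a 6% polyacrylamide gel. With standard Illumina-style adapters, the miRNA product is about 140 to 150 bp and the dimer about 20 bp smaller.

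A broad spread of lengths, or a peak around 30 to 35 nt, would point to rRNA and tRNA fragments, which you can confirm by aligning to those sequences. A tighter gel cut helps, but check the remaining RNA on a Bioanalyzer, because badly degraded samples are better replaced. For new extractions, freeze fins immediately, homogenize thoroughly and precipitate with glycogen.

If you do remake the libraries, pilot the protocol on spare fin RNA first. Use equal inputs, ideally at least 100 ng, and about 12 to 15 PCR cycles. Any cleanup to remove TRIzol carryover must retain small RNAs.

You may not need to repeat anything, as 500,000 to a million miRNA reads per sample often supports comparisons of abundant miRNAs. If you send us the kit name, trimming log and pool trace, we can help you decide.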